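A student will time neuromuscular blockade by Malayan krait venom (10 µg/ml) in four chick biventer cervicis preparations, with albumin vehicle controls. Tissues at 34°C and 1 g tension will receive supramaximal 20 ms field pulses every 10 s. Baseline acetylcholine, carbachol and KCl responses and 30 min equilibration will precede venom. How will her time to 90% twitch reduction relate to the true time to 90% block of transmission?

Her measured time will overestimate the true time to 90% block, and the twitches may never fall by 90% at all.

The cause is the pulse width. Motor nerves are selectively excited by brief pulses of about 0.1 to 0.2 ms. Supramaximal field pulses lasting 20 ms, roughly a hundred times longer, also excite muscle fibres directly. Krait neurotoxins block acetylcholine release and nicotinic receptors, but leave the muscle largely able to contract. Directly evoked twitches will therefore persist after transmission has failed, and if they exceed 10% of the starting height, transmission block alone cannot reach her endpoint.

Vehicle controls will not expose this, because their twitches persist either way. The acetylcholine, carbachol and KCl responses test receptor and muscle function, but do not establish that the twitches are nerve-mediated.

She should shorten the pulses to about 0.2 ms and confirm that tubocurarine, at about 10 µM, abolishes the twitches. After washing it out and recovering a stable baseline, she can add venom and time the block.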